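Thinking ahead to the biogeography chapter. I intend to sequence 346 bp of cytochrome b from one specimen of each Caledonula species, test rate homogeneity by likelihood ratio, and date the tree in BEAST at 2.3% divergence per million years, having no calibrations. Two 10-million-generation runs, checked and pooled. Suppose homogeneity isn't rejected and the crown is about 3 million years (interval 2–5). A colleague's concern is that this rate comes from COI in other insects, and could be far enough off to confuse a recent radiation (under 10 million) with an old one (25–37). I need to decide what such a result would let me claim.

The age begins as substitutions accumulated since the living species' common ancestor. At 2.3% pairwise divergence per million years, 3 million years corresponds to about 7%, or roughly 24 changes in 346 bp. Some changes are overwritten before sequencing, but an old radiation should still show much greater differences, so saturation is unlikely to be hiding one.

Those changes are then divided by the borrowed rate, entered in BEAST as 0.0115 per site per lineage per million years. The homogeneity test does not validate that value. However, reaching 25 million years requires a rate about eight times slower, or five times slower from the interval's upper end. Cytochrome b and COI evolve at broadly similar rates, and a roughly twofold error is more plausible. That would give 6 million years, with an upper limit near 10.

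Finally, the crown age leaves behind the stem and any extinct lineages, so it does not date the genus's arrival.

The result would support a recent diversification of the sampled living species, probably within 10 million years, and make 25–37 million implausible. The chapter should present 3 million years as approximate and rate-dependent, alongside the halved-rate calculation.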